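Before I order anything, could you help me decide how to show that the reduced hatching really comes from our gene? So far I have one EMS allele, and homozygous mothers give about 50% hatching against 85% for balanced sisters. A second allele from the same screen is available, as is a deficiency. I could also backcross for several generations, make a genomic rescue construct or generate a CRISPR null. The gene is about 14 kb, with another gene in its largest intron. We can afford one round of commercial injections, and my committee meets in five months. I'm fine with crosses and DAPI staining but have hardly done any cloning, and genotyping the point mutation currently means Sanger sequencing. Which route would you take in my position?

I'd start with the second allele and the deficiency, and save the injection until you have that result. Complementation tests need no cloning or routine genotyping, and should give you an answer in about six weeks.

Make allele 1 over allele 2 and each allele over the deficiency, with each heterozygote over a wild-type chromosome as controls, since balancers can lower hatching themselves. Run your balanced sisters and the unmutagenized parental stock alongside, because an inbred parent can hatch poorly through recessive defects that heterozygotes mask. Mate the females to wild-type males and score about 200 eggs in each of three independent collections. Reduced hatching in all three combinations is strong evidence. The deficiency matters because alleles from one screen can share background mutations, while the second allele narrows the effect to a gene. Check the deficiency breakpoints, and sequence the second allele to confirm that it affects your gene and spares the nested one. Normal hatching over the deficiency would point to a second-site mutation.

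If the tests agree, I'd spend the injection on genomic rescue with an existing P[acman] BAC or FlyFos clone, which avoids cloning 14 kb yourself. Look now for one covering the gene with a few kilobases on each side, and have it inserted at an attP site on a different chromosome. Allow roughly three months for transformants and crosses, then test it in allele over deficiency mothers. The clone will also carry the nested gene, so rescue alone cannot separate the two, but two independent coding lesions in yours largely settle that.

CRISPR is the better use of the injection if the second allele proves uninformative or no suitable clone exists. Make an early frameshift in a shared coding exon, because deleting the locus would remove both genes. I'd skip lengthy backcrossing, which needs genotyping every generation and leaves closely linked mutations in place.

While the crosses run, DAPI stain timed collections of embryos. If the parent also hatches poorly, find where its embryos stall, then compare all genotypes with and without embryos stalled there, since similar hatch rates can hide different failures. The controls should then agree while the mutant still differs from both. If mutant and parent fail at the same stage, rely on the deficiency and rescue. The same defect in every allelic combination, absent from the controls, would give your committee a convincing case even if the rescue is late.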